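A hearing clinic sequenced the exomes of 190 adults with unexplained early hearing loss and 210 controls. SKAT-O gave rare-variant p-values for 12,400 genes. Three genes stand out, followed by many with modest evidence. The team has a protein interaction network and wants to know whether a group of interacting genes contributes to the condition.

**1. How does such a ranking arise?**

Few people carry rare variants in any one gene, so tests have little power. Many causal genes rank high without reaching significance. HotNet2 can pick out the connected ones, but it seldom rescues genes given no starting score, or heat.

**2. Which genes should receive heat?**

Sort all m p-values in ascending order and compute the false discovery rate value q(i), the minimum of m × p(j)/j over j ≥ i. Keep network genes with q < 0.5. If fewer than 20 qualify, as is usual, take the network's top 20. Assign these −log p and everything else zero. Twenty is a workable floor, supported only by simulation.

**3. Why not use another cutoff?**

Requiring q < 0.05 discards the candidates that connectivity could support, and may leave too few to run. Local false discovery rate inflection points are unstable. Heating 50 or 100 genes lets null genes connect by chance, so more than half of those reported may be false.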